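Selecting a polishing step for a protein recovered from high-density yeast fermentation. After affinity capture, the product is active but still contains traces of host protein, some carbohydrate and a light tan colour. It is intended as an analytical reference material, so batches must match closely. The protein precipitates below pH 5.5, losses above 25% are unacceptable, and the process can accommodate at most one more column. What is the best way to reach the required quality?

I would use a strong anion exchanger (Q) in bind-and-elute mode. It works well above pH 5.5 and can reduce all three contaminants: neutral carbohydrate flows through, host proteins separate in the gradient, and free pigment often binds more tightly than the product. Precipitation below pH 5.5 also hints at an acidic pI, which would suit it.

Start with a high-resolution resin in 20 mM Tris at pH 8, or at least one unit above the pI. Diafilter the affinity pool to below 5 mS/cm, which also removes small sugars and some free colour. Load 5 to 10 mg per mL of resin, wash with five column volumes, and elute with 0 to 500 mM NaCl over 20 volumes. Recovery of 80 to 90% is a reasonable target, but confirm it on a 1 mL column, counting diafiltration losses.

Assay the trial fractions for activity, host protein, A400/A280 and carbohydrate by the phenol-sulfuric acid method. Phosphorylated mannans also bind Q and may overlap the product. A constant carbohydrate-to-protein ratio across the peak suggests the product's own glycans, which you can check by mass spectrometry before and after PNGase F, remembering that O-linked mannose will remain.

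If the product is secreted from Pichia, pigment may cling to it and follow it through Q. In that case, try washing the existing affinity column before elution with 20 volumes of buffer containing 1% LDAO, a zwitterionic detergent, then 30 without. This releases pigment from nanobodies on nickel resin but may not suit your protein or resin, so check colour, recovery, activity and residual detergent at small scale.

If the product does not bind Q, flow-through mode should still reduce free colour with high recovery, but will leave neutral polysaccharide. If pigment or mannan still co-elutes, use hydrophobic interaction instead, starting near 1 M ammonium sulfate at pH 7 after a solubility check. Size exclusion is preferable only for small batches where aggregates are the main concern.

For matching batches, fix the load, pH, conductivity and pooling rules, and verify them on three lots. Keep harvest time constant because pigment builds up during fermentation. Clean with 2 M NaCl followed by 0.5 to 1 M NaOH after each run, since retained colour erodes capacity. If stability allows, blend qualifying runs into one large lot and store single-use aliquots at −80 °C.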